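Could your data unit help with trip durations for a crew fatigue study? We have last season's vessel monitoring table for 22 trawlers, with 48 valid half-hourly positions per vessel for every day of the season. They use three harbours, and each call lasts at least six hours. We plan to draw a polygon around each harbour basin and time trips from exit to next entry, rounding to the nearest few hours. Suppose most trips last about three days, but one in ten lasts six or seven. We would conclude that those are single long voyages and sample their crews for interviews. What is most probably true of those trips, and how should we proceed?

What is the natural reading? Most analysts would take these as real long voyages. Still, six or seven days is about twice three. Could each be two ordinary trips joined by a missed harbour call?

How would a call go missing? The usual way is a gap in reporting, such as a transponder switched off at the quay. But this table has 48 valid positions per vessel every day, so there are no gaps to hide in. Could a quick landing fall between positions? No. A call lasts at least six hours, which gives about twelve positions in harbour. Could the boats be landing somewhere else? The fleet uses three harbours, and all three get a polygon.

What about the polygons themselves? A boundary drawn around the whole basin should contain the berths. Ordinary position error is very unlikely to push twelve consecutive fixes outside it. Jitter at the entrance would tend to create tiny false trips, which is the opposite problem. And half-hourly timing error is trivial when durations are rounded to a few hours.

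Is the doubling suspicious enough on its own? I don't think so. Trawlers can stay out longer to reach distant grounds, make up for poor catches or wait out weather. A week is a plausible trip. Sheltering at anchor might change how tired the crew gets, but it would still be one continuous absence from harbour, and the interviews can explore it.

The merged-trip account needs a hidden port call, and these facts leave almost no room for one. I am confident that the six and seven day trips are most probably single long voyages. Go ahead as planned, timing each from exit to next entry, and sample those crews for interviews.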